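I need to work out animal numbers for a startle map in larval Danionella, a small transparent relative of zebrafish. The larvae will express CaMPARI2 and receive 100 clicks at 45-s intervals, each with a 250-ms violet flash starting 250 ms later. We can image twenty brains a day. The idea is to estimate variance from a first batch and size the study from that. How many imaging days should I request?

Any variance I estimate will belong to this particular sampling moment, which sits very near the trigger. If a reporter is still ramping up when sampled, the mean is low, and small differences in its pace can add scatter. Both inflate the sample size that a power calculation demands.

So I could book weeks of imaging to overcome what I take for biological variation, when the flash is simply arriving before CaMPARI2 is most convertible.

Zebrafish give me grounds to suspect this. There, waiting 500-750 ms from the stimulus, long past the movement, can produce stronger and more repeatable labeling than waiting 250 ms. Calcium buildup and slow indicator kinetics probably explain it. With mixed results elsewhere and a different species, I have to check.

I'll request three days initially, enough for about ten larvae each at 250, 500, 750 and 1,000 ms, plus controls flashed just before the click. I'll select the delay by strength and consistency in regions chosen beforehand, then size the study from the variance at that delay.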